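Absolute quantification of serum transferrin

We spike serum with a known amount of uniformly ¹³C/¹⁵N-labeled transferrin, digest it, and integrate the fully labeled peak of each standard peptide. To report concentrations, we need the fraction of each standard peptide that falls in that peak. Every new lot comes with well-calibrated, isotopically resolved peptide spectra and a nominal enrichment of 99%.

These envelopes arise because residual ¹²C and ¹⁴N create lighter peaks, so the fraction depends on both enrichments.

1. Simulate with emass, a direct centroid calculator. Merely editing isotopicdist's abundances in MATLAB can misplace peptide peaks by over 5 ppm.
2. Check your calculator, since that figure is thinly documented. At 100%, it should match summed exact isotope masses well within 1 ppm.
3. Fit both enrichments to peak heights, matching within 1 ppm, because looser matching confuses carbon with nitrogen.
4. Divide the fitted fully labeled abundance by the envelope total to obtain the fraction.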